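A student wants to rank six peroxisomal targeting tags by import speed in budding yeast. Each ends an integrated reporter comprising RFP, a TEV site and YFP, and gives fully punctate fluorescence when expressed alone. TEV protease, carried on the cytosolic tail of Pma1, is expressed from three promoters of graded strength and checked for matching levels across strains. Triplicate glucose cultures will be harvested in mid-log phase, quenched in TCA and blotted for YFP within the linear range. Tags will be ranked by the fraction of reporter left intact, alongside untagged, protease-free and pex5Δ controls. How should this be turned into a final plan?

Each newly made reporter faces a race between cleavage in the cytosol and import into a compartment that the protease cannot reach. Faster import should leave a larger intact fraction, even though all six tags eventually give fully punctate fluorescence. The design holds provided that the two products faithfully record that race.

After cleavage, the YFP fragment retains its targeting tag and can still enter peroxisomes. This would confound microscopy, but the fragment remains smaller on a whole-cell blot wherever it ends up, and once imported it shares the intact protein's environment, making large differences in turnover unlikely. Cleaved reporter might also carry intact reporter inside through oligomerisation, but both bear the same tag, so this is unlikely to reverse a ranking. Cleavage of imported protein would be more serious, yet the protease is anchored to a plasma membrane protein and has no evident route into the peroxisomal matrix. TCA quenching prevents it from reaching that protein during lysis.

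Some RFPs break at the chromophore during acid treatment or boiling, which could create another YFP-containing band. That band would be larger than the TEV product and would appear in the protease-free control. The untagged and pex5Δ controls show how much reporter survives without import, including any that escapes cleavage through aggregation. There is also a risk that one protease level cuts almost everything or almost nothing, but the three promoters make a useful range likely, and matching their expression across strains keeps comparisons fair. Growth dilutes both products equally.

The student should proceed as designed, calculating intact YFP signal as a fraction of total reporter signal and comparing tags within each promoter level that falls between the control limits. The resulting order can reasonably be reported as relative import speed in glucose, with tags that the triplicates cannot separate listed as ties.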